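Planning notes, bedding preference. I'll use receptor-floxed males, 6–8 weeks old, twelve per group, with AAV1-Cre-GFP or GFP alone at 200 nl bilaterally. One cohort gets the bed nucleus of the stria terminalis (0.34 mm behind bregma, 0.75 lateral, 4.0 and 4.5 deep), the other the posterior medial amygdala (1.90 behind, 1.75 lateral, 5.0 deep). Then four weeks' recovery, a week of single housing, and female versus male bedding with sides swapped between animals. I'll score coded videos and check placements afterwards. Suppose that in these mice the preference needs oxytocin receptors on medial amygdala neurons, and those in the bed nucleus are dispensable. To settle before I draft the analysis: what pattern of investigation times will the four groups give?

The obvious prediction is that only the amygdala Cre group loses its preference, since four to five weeks is ample for recombination and receptor turnover.

Could virus from the bed nucleus reach the amygdala and blur that? The targets differ by 1.56 mm front to back, 1.0 mm laterally and 0.5–1.0 mm in depth, putting them about 2 mm apart. A 200 nl injection typically spreads roughly half a millimetre from the tip, well short of that. AAV1 can also travel along connections between these regions, but should reach only a minority of distant neurons, and losing the preference would probably take substantial bilateral deletion. The placement checks will show any misplaced or unusually wide injections.

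The obvious prediction holds, and I'll draft the analysis around a virus-by-region interaction on preference score. Both GFP groups and the bed nucleus Cre group should investigate female bedding longer than male bedding, by similar margins. The amygdala Cre group should divide its time about equally between the two.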